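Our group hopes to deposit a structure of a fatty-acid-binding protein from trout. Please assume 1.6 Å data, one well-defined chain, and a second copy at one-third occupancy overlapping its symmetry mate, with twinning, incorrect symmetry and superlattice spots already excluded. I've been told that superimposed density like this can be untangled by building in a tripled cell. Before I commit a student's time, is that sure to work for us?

Yes, the densities will separate, given a clash-free tripled model, and yours is the kind of case for which this is the default. How much labour it saves is harder to promise. Missing stretches can look poor while still being buildable, and mistakes can remain visible.

The separation occurs because REFMAC5 takes the unmeasured two-thirds of the reflections from your model. It brings no new experimental information, so attractive density does not establish that a residue is right.

Have your student triple a suitable axis, say a, and insert three translated ordered chains and one overlapping chain at full occupancy. Reindex to (3h, k, l) and generate free-R flags for measured and unmeasured reflections alike, conserving the current assignments. Between refinements with noncrystallographic restraints, correct both unique chains, refresh the copies, and scrutinize rotamers and geometry. Difference peaks recur with the original cell and must be assigned chemically.

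Then collapse the model, remove duplicates, and refine against the original data with the overlapping chain and its solvent at 0.33. Go ahead, and let true-cell R-free and difference density decide when it is ready to deposit.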